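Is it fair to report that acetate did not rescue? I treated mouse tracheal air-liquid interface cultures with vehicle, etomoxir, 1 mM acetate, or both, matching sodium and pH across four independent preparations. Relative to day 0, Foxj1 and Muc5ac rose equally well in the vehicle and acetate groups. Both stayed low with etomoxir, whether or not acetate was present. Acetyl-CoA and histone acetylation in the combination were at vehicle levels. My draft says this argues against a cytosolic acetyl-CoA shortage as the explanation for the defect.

Yes, your reading is sound.

A failed rescue misleads when the supplement produces the defect by itself. Acetate or citrate can do that to airway cultures at 5 mM, even after pH adjustment. Feedback on fatty acid oxidation is a possible but unproven reason. Your acetate group differentiated as well as vehicle, however, so that problem is absent at your dose. You can analyze the experiment in the usual way.

1. Put normalized expression on a log scale, such as negative delta Ct. Plot all four groups beside day 0 so that readers can see normal induction.

2. For each marker, call the vehicle mean V, the etomoxir mean I, the acetate mean S, and the combination mean B.

3. Note the approximate best rescue available, (S − I)/(V − I). Because your S matches V, this is about one, and full recovery could have been seen.

4. Calculate the fraction rescued, (B − I)/(V − I). Estimate its uncertainty using the four preparations as replicates, and state how much recovery the interval excludes.

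5. Present the acetyl-CoA and histone acetylation measurements alongside it. They indicate that the relevant pool was adequately supplied while differentiation still failed.

6. Keep the conclusion about the cytosolic pool, as your draft does. You have not tested mitochondrial acetyl-CoA.

There is no reason to repeat this at lower doses before reporting it. For your next project, consider other outputs of fatty acid oxidation. Protein glycosylation is a candidate, although restoring it has not been shown to restore differentiation.

Findings in this area are mixed between laboratories, and the evidence on which doses are tolerated is thin. State your dose and medium, and recheck the acetate-only group if you change either.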